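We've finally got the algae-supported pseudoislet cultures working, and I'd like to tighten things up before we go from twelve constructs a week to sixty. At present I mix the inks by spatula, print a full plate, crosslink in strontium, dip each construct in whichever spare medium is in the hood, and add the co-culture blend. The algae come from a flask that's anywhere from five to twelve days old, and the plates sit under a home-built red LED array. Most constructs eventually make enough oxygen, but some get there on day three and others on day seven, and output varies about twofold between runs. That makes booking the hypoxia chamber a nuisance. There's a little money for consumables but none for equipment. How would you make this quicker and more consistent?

I'd fix the rinse first, since the first medium the algae meet after strontium can affect their activity for days. Time the crosslinking, then immediately soak for five minutes in a fixed volume of ammonium-free algal medium, using mesh inserts for speed. Scenedesmus, at least, can die if moved straight into the blend, and a quick dip helps little. Compare the soak against your blend once with your strain, checking pseudoislet viability too. If the algae are printed separately and still lag, try resting them overnight in algal medium.

Next, start flasks at a set density, always harvest on day four or five, and load by cell count. Mix one batch of ink between two coupled Luer-lock syringes, folding the pseudoislets in gently last.

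Fix the lamp height, rotate plate positions, and measure oxygen in three constructs on day two as an early warning. Get two matching runs of twelve before booking the chamber for sixty.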